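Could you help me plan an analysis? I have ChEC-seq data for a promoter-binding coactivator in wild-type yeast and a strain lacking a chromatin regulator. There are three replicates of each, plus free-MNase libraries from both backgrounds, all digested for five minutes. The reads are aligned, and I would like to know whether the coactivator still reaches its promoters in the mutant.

Your reads come from MNase cuts, so they reflect enzyme dose and accessibility as well as binding. The deletion can change free MNase's expression and cutting, and dividing by it can then invent differences despite depth scaling.

Compare enzyme levels by western blot and overlay the scaled controls. If either differs between strains, calculate log2(U/T) per gene within each library. U covers the 500 bp upstream of the transcription start, and T covers 500 bp centered on the accessible, unbound transcription end site. Subtract wild type from mutant. Score free MNase separately, checking that it stays low and similar.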